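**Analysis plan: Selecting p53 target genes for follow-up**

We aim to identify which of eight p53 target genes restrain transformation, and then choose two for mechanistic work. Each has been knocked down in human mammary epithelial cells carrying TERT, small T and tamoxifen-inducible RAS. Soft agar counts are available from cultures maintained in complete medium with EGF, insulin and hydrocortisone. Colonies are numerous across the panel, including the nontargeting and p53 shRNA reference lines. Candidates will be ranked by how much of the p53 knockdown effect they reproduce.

A ranking from the existing counts would mostly order noise and could discard real mediators. Constant supplementation can support colonies despite intact p53, collapsing the reference difference on which every score depends.

**Establish separation first.** We will wash both reference lines and plate them with inducer, omitting EGF, insulin and hydrocortisone from both agar layers and the overlay. Complete medium with inducer will be added on day 3 and every two to three days thereafter, in equal volumes, until counting at three weeks. Continuously supplemented and uninduced wells will run alongside. This pilot is necessary because the timing has support from only one system.

**Proceed conditionally.** We require few nontargeting colonies and many p53 knockdown colonies. High background will prompt a search for other growth factor sources and longer withdrawal. No growth will prompt viability checks and shorter withdrawal.

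**Repeat and rank.** Under the chosen schedule, each biological replicate will yield:

Score = (candidate − nontargeting) ÷ (p53 knockdown − nontargeting).

Adherent cultures will be checked for RAS induction and survival, since high scores may partly reflect tolerance of deprivation.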